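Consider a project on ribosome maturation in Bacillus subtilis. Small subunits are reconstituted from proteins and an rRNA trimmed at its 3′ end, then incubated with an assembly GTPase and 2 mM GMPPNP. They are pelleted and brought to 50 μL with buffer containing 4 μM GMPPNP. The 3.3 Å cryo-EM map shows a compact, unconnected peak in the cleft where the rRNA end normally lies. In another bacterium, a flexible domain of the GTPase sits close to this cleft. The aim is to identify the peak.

A map averages whatever the particles held when frozen, so the candidates follow from the sample's whole history.

1. Begin with the site. Trimming the rRNA exposes surfaces suited to bases and phosphates. GMPPNP has both, and at 2 mM it may bind there as well as in the GTPase. Every reagent therefore belongs on the candidate list at its peak concentration.

2. Follow the liquid. If a volume v of assembly mixture remains in a final volume V, then f = v/V, and mass balance gives C = (1 − f) × C_buffer + f × C_assembly. For small f, this is approximately C_buffer + f × C_assembly. Supposing 1 μL remains, f is 0.02 and C is about 44 μM, eleven times the recipe's value.

3. Consider occupancy. The expression C/(C + Kd) requires equilibrium and a known affinity. Neither is established, so the nominal 500-fold dilution cannot eliminate GMPPNP. This is where reasoning from the final buffer fails.

4. Use size to discriminate. A nucleoside triphosphate is about 0.5 kDa, while a 70-residue domain is about 8 kDa and should show secondary structure. Calibrate against a nucleotide in the same map. Large or chain-connected density calls for protein or RNA first, and any borrowed domain must itself be conserved.

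5. It follows that an isolated, nucleotide-sized peak should be fitted with GMPPNP first. Seek a planar, stacked base and phosphates near positive side chains or magnesium. Compare other additives and ions by refining in one half-map and evaluating in the other.

6. Test the prediction, because the evidence for this kind of retention is slight. At matched resolution, the isolated peak should appear only when the reagent was supplied and the cleft was vacant. Omission or substitution is the direct check.

7. Limit the conclusion accordingly. A successful fit is consistent with GMPPNP acquired during reconstitution at 2 mM and implies nothing about maturation. An inconclusive peak stays unmodeled.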